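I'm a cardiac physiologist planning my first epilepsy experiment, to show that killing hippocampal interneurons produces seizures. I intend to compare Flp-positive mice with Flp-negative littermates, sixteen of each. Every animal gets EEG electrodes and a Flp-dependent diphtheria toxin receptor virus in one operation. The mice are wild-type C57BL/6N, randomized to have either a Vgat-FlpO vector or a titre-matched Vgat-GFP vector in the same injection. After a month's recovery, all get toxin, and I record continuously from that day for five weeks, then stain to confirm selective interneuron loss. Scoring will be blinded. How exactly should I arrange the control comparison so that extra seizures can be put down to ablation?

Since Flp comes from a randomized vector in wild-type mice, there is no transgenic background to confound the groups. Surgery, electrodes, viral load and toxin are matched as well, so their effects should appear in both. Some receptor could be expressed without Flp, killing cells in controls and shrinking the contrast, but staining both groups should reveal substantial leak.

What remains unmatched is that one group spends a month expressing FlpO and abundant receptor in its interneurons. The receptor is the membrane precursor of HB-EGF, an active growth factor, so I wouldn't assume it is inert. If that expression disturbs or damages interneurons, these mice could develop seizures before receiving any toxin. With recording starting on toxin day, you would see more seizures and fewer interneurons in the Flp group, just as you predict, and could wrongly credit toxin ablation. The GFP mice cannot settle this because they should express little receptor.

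But is that likely enough to justify another group? This receptor is widely used for ablation because cells generally tolerate it until toxin arrives, and nothing in your plan suggests otherwise. With the electrodes already in, an optional week of recording before toxin would check it cheaply.

The stronger reason to expect seizures beforehand would be an inherited Flp insertion in the Vgat gene, which might itself weaken inhibition. You would then need unablated carriers and a baseline. Your mice are all wild type, with both Vgat copies intact, and chance alone decides which become Flp-positive. Inherited susceptibility therefore cannot systematically favour either group.

Keep your sixteen against sixteen. Randomize within litter and sex, give everyone the same surgery and toxin regimen, and record both groups side by side for the five weeks. Compare blindly scored seizure frequency with the mouse as the unit. If the Flp group seizes more and staining confirms selective interneuron loss, you can reasonably put the excess down to ablation.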